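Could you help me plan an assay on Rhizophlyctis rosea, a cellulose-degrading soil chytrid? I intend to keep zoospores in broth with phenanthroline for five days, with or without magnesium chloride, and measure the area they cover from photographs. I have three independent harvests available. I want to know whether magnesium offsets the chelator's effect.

Add a second reading after removing the chelator. In one strain of Batrachochytrium salamandrivorans, magnesium gives no detectable rescue during five days in 20 µM phenanthroline, but partly restores later growth. The benefit depends on dose and organism, so test yours.

Try 4, 20 and 100 µM, each with and without 20 mM magnesium chloride. Photograph on day 5, switch all wells identically to plain medium, and photograph on day 9. If both groups regrow equally, raise the chelator dose, and if neither regrows, lower it. Report a benefit only if magnesium wells outgrow chelator-only wells.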